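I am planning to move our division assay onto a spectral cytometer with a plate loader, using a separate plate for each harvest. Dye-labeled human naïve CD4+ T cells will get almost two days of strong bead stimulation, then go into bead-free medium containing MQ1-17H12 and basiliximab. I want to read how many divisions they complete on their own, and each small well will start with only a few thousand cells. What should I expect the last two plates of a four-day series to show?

Once the stimulus is gone, blocking these cells' own IL-2 costs survival, partly because they lack IL-2 signal. I should expect my last plates to be the sparsest, just when I need to see division level off. A better detector cannot recover dead cells.

I can keep more of them by putting IL-2 in with the two antibodies. That sounds as though it would prolong division, but in strongly activated human naïve cells under this blockade, 31.6 U/mL improves survival without detectably doing so. The plate loader changes none of that biology.

My procedure will be as follows.

1. I will activate the labeled cells for 42 hours with one anti-CD3/CD28 bead per cell and 100 U/mL IL-2, then remove the beads and wash twice.
2. My main wells will receive 5 µg/mL MQ1-17H12 against IL-2, 1 µg/mL basiliximab against CD25, and 31.6 U/mL recombinant human IL-2.
3. Every plate will also carry antibody-only wells as my reference, and plain-medium wells to show division with the cells' own IL-2 available.
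4. I will harvest one plate daily for four days, adding counting beads to obtain absolute live counts in each dye peak.
5. Numbering the undivided peak zero, I will divide the count in generation i by 2^i to get the cohort number C_i. The sum ΣC_i follows survival, and Σ(i × C_i)/ΣC_i gives mean division number.

On the last two plates, I expect the supplemented wells to have higher cohort totals than the antibody-only wells, with matching mean division numbers. Should their mean come out higher, a smaller IL-2 dose is the first adjustment I would try.

With enough survivors for a clear plateau, I could skip the supplement. My small wells leave little to spare, so I will include it from the first run.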